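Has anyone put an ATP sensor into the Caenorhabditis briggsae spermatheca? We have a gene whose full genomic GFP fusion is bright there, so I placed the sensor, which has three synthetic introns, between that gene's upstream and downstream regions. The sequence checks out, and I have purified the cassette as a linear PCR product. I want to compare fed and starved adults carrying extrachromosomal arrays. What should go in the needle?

Best answer: Include the gene's own introns. Your GFP fusion contained them, and they may hold enhancers that the cassette has lost. In C. elegans, the glb-12 flanks drive somatic gonad expression only when native introns are present. Synthetic introns help general expression but cannot stand in for them, so you could get marker-positive worms with dark spermathecae.

You needn't reclone. Amplify all the introns from C. briggsae genomic DNA as short products, letting neighbors share one, and purify them. Inject each at 2–6 ng/µL with the sensor at 50 ng/µL and your usual marker. Count them toward total DNA when adding carrier. Injected pieces join into an array, which presumably brings the enhancers near the promoter.

The evidence comes from one C. elegans gene and is unquantified, so check that it carries over. Image at least ten animals from several lines beside your genomic fusion and lines made without fragments. Score the spermatheca itself, and measure ATP only in animals with clear signal there, because arrays are mosaic.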